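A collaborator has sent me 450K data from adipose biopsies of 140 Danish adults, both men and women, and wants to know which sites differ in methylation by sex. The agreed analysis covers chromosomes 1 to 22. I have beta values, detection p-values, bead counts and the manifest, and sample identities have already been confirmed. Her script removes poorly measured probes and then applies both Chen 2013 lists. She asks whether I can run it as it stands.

A sex comparison using the Chen lists makes me pause, because the polymorphic list has no X or Y entries. That matters whenever sex-chromosome probes are analysed. The overall loss looks reassuring while the X goes unscreened for variants, and I would need to count entries by chromosome and bring in a recent annotation with X coverage.

But this analysis covers chromosomes 1 to 22. Sex is only the predictor, and every probe we will test is on a chromosome that the list covers. The gap cannot affect us, so I'll run her script in the usual order.

1. I'll match probe IDs to the manifest and keep the autosomal ones, as agreed.

2. I'll apply her detection p-value and bead count thresholds to all samples together. Splitting by sex is needed for judging Y detection, where people without a Y give only background, and there are no Y probes in this set.

3. I'll remove the probes on the polymorphic list as she has specified. There is no reason to add an annotation for the sake of X coverage.

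4. I'll remove the probes on the cross-reactive list. This ordinary step is valuable in a sex comparison, since an autosomal probe that also binds X or Y sequence can show a false difference between men and women.

5. I'll record the list versions, the thresholds and the number of probes actually removed at each stage, counting a probe only once if it fails more than one filter.

6. I'll pass the cleaned matrix on to the planned model for sex, with the usual covariates and correction for multiple testing.

I'll write back that the script is suitable as it stands, and that the methods should describe the results as autosomal.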